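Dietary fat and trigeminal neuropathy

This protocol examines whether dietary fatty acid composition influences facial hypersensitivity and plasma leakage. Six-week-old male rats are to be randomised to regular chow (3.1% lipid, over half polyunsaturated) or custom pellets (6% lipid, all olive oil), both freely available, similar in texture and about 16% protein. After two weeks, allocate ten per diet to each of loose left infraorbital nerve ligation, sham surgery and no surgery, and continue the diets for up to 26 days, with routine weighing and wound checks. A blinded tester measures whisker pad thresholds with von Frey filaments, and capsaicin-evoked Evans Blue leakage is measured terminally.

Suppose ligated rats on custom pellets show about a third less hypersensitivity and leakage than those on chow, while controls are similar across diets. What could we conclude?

The custom pellets contain nearly twice the fat, which raises the question of whether energy intake or growth could explain the difference. In absolute terms, however, replacing about 3 g of carbohydrate with fat per 100 g adds roughly 15 kcal to about 350, or 4%. Freely fed rats largely adjust their intake for so small a change, and protein and texture are matched. Routine weighing would reveal any marked refusal or overeating, and the similar control results argue against a general shift in sensitivity or vascular permeability. Growth is therefore an implausible explanation for a reduction of a third.

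Provided the difference is statistically supported, with a diet-by-surgery interaction, we could conclude that the olive oil diet attenuates both mechanical hypersensitivity and capsaicin-evoked plasma leakage after infraorbital nerve injury, without detectably altering either in uninjured rats. This supports an influence of dietary lipid on the response to nerve injury. The finding applies to the diet as a whole, since oleic acid rises as polyunsaturated fat falls.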